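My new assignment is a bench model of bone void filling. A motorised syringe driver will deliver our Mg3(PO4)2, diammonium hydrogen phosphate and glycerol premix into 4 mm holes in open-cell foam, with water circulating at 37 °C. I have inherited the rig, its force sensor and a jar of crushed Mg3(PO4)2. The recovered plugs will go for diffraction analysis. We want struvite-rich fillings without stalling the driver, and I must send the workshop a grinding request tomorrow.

I will ask them to stop grinding the main lot at about 13 µm. Only a separate portion should go down to 3–4 µm, wet-milled in ethanol and dried.

Although the rig circulates plenty of water, that water still has to penetrate the paste. A wholly fine powder probably shuts much of it out with tight pores and a fast-setting surface, even in holes this small. I would risk getting dittmarite, which needs a sixth as much crystal water, in place of almost all the struvite, and I would convert no more magnesium.

Nor would uniformly fine powder necessarily spare the driver. If the coarse paste needs too much force, I will mix three parts coarse with one part fine, leaving the salt fraction and liquid loading unchanged. Then I will trim the fines as far as plateau force and cohesion allow.

The transport explanation is unproven, and my geometry needs its own check. I will request Rietveld fractions of struvite, dittmarite, newberyite and starting powder from three-day and seven-day plugs.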